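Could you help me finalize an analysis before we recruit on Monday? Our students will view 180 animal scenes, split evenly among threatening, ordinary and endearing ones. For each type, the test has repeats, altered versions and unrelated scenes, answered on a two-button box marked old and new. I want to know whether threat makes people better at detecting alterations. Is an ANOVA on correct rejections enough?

Add a third button before Monday. A student who cannot recall the snarling dog will reject its altered version, just like one who notices its changed posture, so your current score rewards forgetting too.

Label the buttons "old," "similar" and "new," explaining that "similar" means resembling a studied scene without being identical. Within each student and scene type, calculate P(similar | altered) − P(similar | unrelated), and run your repeated-measures ANOVA on that. Keep "new" answers out of the success count, because they can put threatening and ordinary scenes in the opposite order.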